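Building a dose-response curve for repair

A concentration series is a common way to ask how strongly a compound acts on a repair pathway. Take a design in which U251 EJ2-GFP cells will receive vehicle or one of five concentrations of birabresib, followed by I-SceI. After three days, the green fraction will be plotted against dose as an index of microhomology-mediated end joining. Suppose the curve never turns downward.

Such a curve does not demonstrate that repair withstands the drug. Birabresib makes these cells robustly fluorescent by 72 hours even when I-SceI is omitted, and a gain in background can cancel a fall in repair. A single untreated baseline says nothing about this contribution.

The series must therefore be duplicated without nuclease. Treat both sets together, harvest both at three days, and compare each dose with vehicle in the nuclease-free set. Wherever the increase in GFP-positive percentage is appreciable beside the normal I-SceI response, the corresponding point on the repair curve is confounded.

A workable replacement uses pre-cut reporter plasmids that do not replicate. Expose cells to each dose for 2 hours, transfect, and perform flow cytometry 24 hours afterward. Correct for changes in delivery and expression using a transfection marker and wild-type fluorescent protein plasmids transfected in parallel at every dose. Because plasmids lack native chromosomal context, this does not settle what happens in the chromosome. Where background has risen, build the curve from the plasmid assay and name the substrate on its axis.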